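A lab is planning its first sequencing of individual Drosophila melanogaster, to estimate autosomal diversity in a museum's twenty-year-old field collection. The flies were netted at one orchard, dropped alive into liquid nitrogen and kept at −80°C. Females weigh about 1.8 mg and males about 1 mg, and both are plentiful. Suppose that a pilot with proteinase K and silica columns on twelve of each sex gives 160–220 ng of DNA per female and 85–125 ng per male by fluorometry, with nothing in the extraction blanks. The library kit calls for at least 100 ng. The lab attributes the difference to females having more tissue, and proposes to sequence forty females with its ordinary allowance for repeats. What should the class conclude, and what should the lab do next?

Start by comparing yield with mass. The middle of the female range is 190 ng from 1.8 mg, and that of the male range is 105 ng from 1 mg. Both come to about 105 ng per milligram, so tissue amount accounts for the difference well. Still, it is worth asking whether females carry extra DNA that would distort a diversity estimate.

Wild females have usually mated, so stored sperm could introduce another fly's alleles. However, a haploid genome weighs roughly 0.18 pg, and even a thousand stored sperm contribute only about 0.2 ng. That is around a thousandth of the yield, far too little to explain the difference or mimic ordinary heterozygous calls. An occasional retained embryo should also be a small contribution.

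Ovaries are known to contain polyploid nurse and follicle cells, which probably supply some of the extra DNA. These carry copies of the female's own genome. Their uneven replication mainly affects heterochromatin and a few amplified regions, changing local depth without introducing new alleles, and routine filters already handle such regions.

Microbes could add DNA that extraction blanks would not reveal, but nothing in the yield per milligram suggests a large female excess, and their reads would mostly fail to map. Decay is also an unpersuasive worry, since flies frozen alive and held at −80°C should preserve DNA well for twenty years. Fluorometry with a DNA-selective dye makes inflation by ovarian RNA unlikely.

Would using one sex bias the sample? Males and females from the same orchard draw their autosomes from essentially the same gene pool, and forty females provide eighty copies of each locus. Every pilot female exceeded the kit's requirement by at least 60%, whereas some males fell short.

The class can be quite confident that the lab's explanation is adequate and its choice sound, although the pilot does not identify which tissues contribute most. The lab should go ahead and sequence forty females with its ordinary allowance for repeats.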